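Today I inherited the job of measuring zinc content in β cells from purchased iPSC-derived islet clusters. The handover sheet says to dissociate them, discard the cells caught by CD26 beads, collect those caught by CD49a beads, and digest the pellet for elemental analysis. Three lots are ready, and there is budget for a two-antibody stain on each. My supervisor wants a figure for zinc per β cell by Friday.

A pellet's zinc comes from every cell the beads retained, and this sort can retain δ cells too. Not every lab sees that, so I need to check each lot. Insulin with SLC18A1 would leave them anonymous, so I will order insulin and somatostatin antibodies. On thinly seeded, DAPI-stained coverslips, I will count 500 nuclei and calculate the shares with only insulin (β) and only somatostatin (δ), keeping double-positives separate. If δ cells are plentiful, I must report zinc per cell of a β-enriched mixture and state its δ share.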